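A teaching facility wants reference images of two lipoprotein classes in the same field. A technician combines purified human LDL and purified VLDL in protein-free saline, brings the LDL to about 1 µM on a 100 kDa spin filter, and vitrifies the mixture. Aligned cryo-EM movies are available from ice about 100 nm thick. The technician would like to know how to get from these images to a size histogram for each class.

Most people would outline the particles, measure them and plot the diameters. That is correct for this sample, as we can show from how the image forms.

A micrograph is a projection through the ice. A particle of diameter d shares its outline with everything in a column of volume π(d/2)²t, where t is the ice thickness. If another species has number concentration c, the expected number overlapping it is approximately

N = c × π(d/2)² × t.

For 22 nm LDL in 100 nm ice, the column holds about 38,000 nm³. Albumin in undiluted plasma is near 0.6 mM, or 3.6 × 10⁻⁴ molecules per nm³, so N is about fourteen. Such overlap produces a grain that obscures LDL while larger VLDL stays discernible. Washing plasma on a 100 kDa filter leaves enough protein for the problem to persist.

This mixture, however, was made from purified particles in protein-free saline. The concentration of free protein is essentially zero, and a filter cannot retain protein that was never added. For LDL overlapping other LDL, 1 µM gives N of about 0.02, so most particles stand alone. The usual procedure therefore follows.

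First, select images of thin vitreous ice and confirm the pixel calibration. Second, outline the separate, filled particles, leaving out carbon edges and the occasional overlapping pair. Third, multiply each diameter in pixels by the pixel size. Fourth, plot the values, expecting LDL near 18–25 nm and VLDL near 30–80 nm. Fifth, compare any automated picks with hand annotations, and collect more images if the pilot counts are too low for stable histograms.

Both classes can be reported with confidence. No size exclusion step is needed, and a 35 nm column would deplete the LDL. The relative counts still need not match the mixing ratio, because particles can adhere to carbon.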